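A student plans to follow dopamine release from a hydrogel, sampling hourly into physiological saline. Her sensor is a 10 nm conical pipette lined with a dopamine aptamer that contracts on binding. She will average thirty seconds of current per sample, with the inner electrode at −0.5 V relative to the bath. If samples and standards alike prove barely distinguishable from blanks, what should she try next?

The method observes a change with two consequences under just one condition. When those consequences nearly balance, longer averaging or a stronger stimulus achieves little, because the response cancels itself.

Contraction raises the layer's charge density, favouring the already large current at negative bias and suppressing the small one at positive bias. It probably also makes the layer less permeable, restricting both. Her chosen voltage sets these effects against each other, so she could wrongly decide that the coating has failed.

She should keep the pipette and read its low-current branch, where both act downward. Full sweeps in blank and standards should show the current near +0.5 V falling with dopamine, by up to roughly a tenth. She should calibrate that fractional decrease, then remeasure the hydrogel samples at +0.5 V, diluted into the working range.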